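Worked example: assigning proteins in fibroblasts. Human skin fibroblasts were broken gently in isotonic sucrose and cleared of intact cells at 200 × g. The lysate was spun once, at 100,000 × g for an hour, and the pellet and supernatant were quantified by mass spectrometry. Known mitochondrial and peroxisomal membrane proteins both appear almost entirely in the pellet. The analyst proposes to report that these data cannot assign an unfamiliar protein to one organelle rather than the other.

Merge the two classes, as the analyst's reading implies.

Merging would be premature if the lysate had passed through many spins of rising force. After gentle lysis, that procedure can give mitochondria and peroxisomes distinct profiles despite mixed pellets, probably because sedimentation rate scales with diameter squared. It can even outperform an 8–18% equilibrium iodixanol gradient for this pair, while struggling with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. That ranking rests on one human cell line, and laboratories differ. In mouse liver, pelleting followed by denser iodixanol separates the pair well, with peroxisomes banding denser. Any new scheme therefore needs checking with blots for both organelles.

Here, however, there was only one hard spin. Fast and slow organelles alike reached the bottom, leaving no record of their speeds. Normalise each protein's two values to sum to one, pool the markers that pellet together into a single particulate class, and report proteins as particulate, soluble or divided between the two.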